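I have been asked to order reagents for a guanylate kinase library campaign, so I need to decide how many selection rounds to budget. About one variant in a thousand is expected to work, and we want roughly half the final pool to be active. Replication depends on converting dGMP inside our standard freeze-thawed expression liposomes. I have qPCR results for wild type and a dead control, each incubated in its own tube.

A dead template that stays flat alone can still amplify beside producers, probably because nucleotides leak between liposomes despite their charge. If I budget from these separate tubes, I could order far too little, even with single-template loading.

I will first make a membrane with 30 mol% cholesterol, scaling the phospholipids down proportionally, to slow that leakage. I will encapsulate the controls separately and incubate them alone and combined 1:1 after the last thaw, with external DNase. Specific qPCR gives A = E^(Ct_start − Ct_end), where E is the per-cycle factor. Extra amplification of the dead control in company will reveal cross-feeding.

Cholesterol helps only partly and its optimum is unknown, so I will run replicates against our old membrane, checking recovery too.

The budget needs F = A_active/A_inactive from the mixture, confirmed with premixed templates. A thousandfold shift takes about log(1000)/log(F) rounds. If F were 3, I would need seven, whereas an F of 6 would mean four. The order can wait for that measurement.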